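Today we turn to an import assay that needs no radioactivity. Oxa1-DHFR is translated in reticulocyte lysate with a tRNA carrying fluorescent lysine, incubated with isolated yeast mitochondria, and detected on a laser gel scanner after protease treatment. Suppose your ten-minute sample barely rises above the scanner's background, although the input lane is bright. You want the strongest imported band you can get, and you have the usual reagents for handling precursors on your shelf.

Many of you will want to precipitate the protein with ammonium sulfate and unfold its DHFR in urea. With this presequence, that can make the band fainter. Oxa1's presequence binds TOMM34, a co-chaperone in the lysate that limits aggregation and promotes import, partly through Tom70. The treatment probably strips away that help, and changing the detector does nothing to replace it.

So leave the translation undiluted and untreated. Warm about 50 µg of mitochondria with intact Tom70 for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH. Pipette in the lysate last and mix at once. Begin at 1% by volume, then titrate lysate and mitochondria until the imported signal levels off.

The evidence covers only a few fusions, and your dye could matter, so try both preparations from a single translation. Digest with 100 µg/ml proteinase K for 30 minutes on ice. Include mitochondria without membrane potential, since folded DHFR can survive digestion outside. Keep whichever preparation gives the brighter protected mature band.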